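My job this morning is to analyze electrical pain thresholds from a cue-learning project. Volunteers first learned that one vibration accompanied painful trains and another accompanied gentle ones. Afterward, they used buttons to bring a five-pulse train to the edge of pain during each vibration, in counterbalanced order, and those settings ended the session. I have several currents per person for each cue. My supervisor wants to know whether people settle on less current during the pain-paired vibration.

The buttons make me pause. A self-set threshold can become considerably more painful when reused in imposed, unpredictable test trials, even with a lower target and fewer pulses.

But these settings were the final measurements, and nobody replayed them. Volunteers had the same control under both cues, so there is no transfer to correct for.

I will average each person's currents by cue, subtract the safe value from the pain-paired value, and report the mean difference with its confidence interval. I will describe it as a difference in self-adjusted threshold.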